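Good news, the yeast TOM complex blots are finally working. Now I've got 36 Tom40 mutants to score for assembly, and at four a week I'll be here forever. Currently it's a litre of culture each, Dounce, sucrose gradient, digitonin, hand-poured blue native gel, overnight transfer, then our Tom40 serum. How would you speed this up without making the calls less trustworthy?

Drop the sucrose gradient and shrink the cultures. Crude mitochondria are fine for TOM blue native blots, and 50 to 100 mL gives enough for several lanes. Break the cells with glass beads in cold sorbitol buffer with PMSF, clear at 1,500 g and pellet at 12,000 g. Snap-freeze single-use aliquots so you can prep twelve strains at once and run gels later. If beads damage the complex, use small-scale spheroplasting and your Dounce.

Buy precast gels or pour a batch, but keep your digitonin-to-protein ratio, serum and overnight transfer, which costs no bench time. Twelve mutants a week is realistic, giving you two independent cultures of everything in six weeks.

First, compare the old and new preps using wild type and a mild and a severe mutant, if you have them. Then put wild type, a half load of it and a defective control on every gel. Score the mature complex's share of the Tom40 signal relative to wild type from unsaturated exposures, with an SDS blot alongside so low abundance isn't mistaken for poor assembly. Keep medium and harvest density constant.

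Save the full prep for ambiguous calls. If a mutant shows only smaller species, probe for Tom22 and test import of a matrix precursor before calling it unassembled, since even a polyclonal serum may miss a mature complex whose epitopes are altered or buried. Steady-state blots can miss slow assembly, so follow up interesting normal-looking mutants with a radiolabelled import time course.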